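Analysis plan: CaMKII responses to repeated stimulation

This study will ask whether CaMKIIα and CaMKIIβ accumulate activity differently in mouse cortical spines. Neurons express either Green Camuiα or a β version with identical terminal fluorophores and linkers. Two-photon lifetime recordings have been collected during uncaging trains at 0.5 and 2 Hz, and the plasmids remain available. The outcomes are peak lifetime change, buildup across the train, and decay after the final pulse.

A conventional analysis would normalize the traces and assign kinetic differences to the isoforms, which assumes that both sensors assemble. Double tagging preserves α holoenzymes but appears to leave much of β in smaller species. Since phosphorylation between neighbours prolongs activity, this could bias all three outcomes, and normalization cannot undo it. Interpretation will therefore depend chiefly on step 1.

1. We will size both sensors by fluorescence-detection size-exclusion chromatography. Each sensor and a singly tagged reference of the same isoform will be expressed separately in HEK293 cells for two days. After sonication in buffered saline and ultracentrifugation, supernatants will be run on Superose 6 with 475 nm excitation and 507 nm emission. We will compare holoenzyme and later peak areas, excluding cleavage by denaturing gel.

2. We will cross-check lysates by two-photon fluorescence correlation spectroscopy, fitting G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)]. Here T is diffusion time, and w and z are bead-calibrated lateral and axial focal radii. D = w²/(8T) should be roughly 10 µm²/s for holoenzymes and 60 µm²/s for a truncated monomer, although our own controls will set the standard. Because one value can conceal mixtures, we will also coexpress increasing proportions of untagged subunits.

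3. We will image calmodulin-binding mutants, which should not respond, and autophosphorylation mutants, which should decay faster, by around tenfold for α. A sensor resembling its autophosphorylation mutant may lack sustained activity.

4. Abnormal constructs will receive new linkers, new tag positions or untagged partners, followed by fresh sizing and imaging. Differences lost on restoring assembly will be treated as probable artefacts. Amplitudes will be calibrated separately for each construct.

Evidence for the β defect is limited to cell-line lysate, and endogenous neuronal subunits may partly compensate. Real isoform differences remain possible. Until validation passes, we will report differences between sensors and list assembly as a candidate explanation.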